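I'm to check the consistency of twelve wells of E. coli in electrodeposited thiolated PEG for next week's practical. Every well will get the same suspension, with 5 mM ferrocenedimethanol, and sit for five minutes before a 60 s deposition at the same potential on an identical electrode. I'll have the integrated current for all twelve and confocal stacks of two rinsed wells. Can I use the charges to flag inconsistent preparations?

When would charge mislead me? It does so when someone cuts the mediator and runs longer to make up the total. With live *E. coli*, 0.5–2 mM passes charge in short runs but captures few cells, so matching a 5 mM run electrically doesn't mean matching its gel.

My wells are all at 5 mM, where entrapment is strong. They also share cell density, potential and duration. Settling could alter the cell signal without much change in thickness, but each gets the same five-minute wait. These are straightforward replicates of a working recipe, and under those conditions charge, thickness and cell signal reproduce together.

That makes the ordinary check reasonable, and a concentration comparison would answer nothing I've been asked. I'll integrate each trace over the full minute, plot the twelve values, and inspect any well that stands apart for a poor contact or a bubble. The two planned stacks will show what a typical gel looks like. I'll use charge as the consistency check and accept the wells that agree.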